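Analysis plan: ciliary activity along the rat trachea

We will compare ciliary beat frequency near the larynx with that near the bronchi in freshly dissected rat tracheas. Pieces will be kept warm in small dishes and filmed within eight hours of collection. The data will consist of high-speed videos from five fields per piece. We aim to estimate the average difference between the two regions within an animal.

The candidate bath will be 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, static, at 37.5 °C without added CO₂. In mouse trachea, it sustains frequency for twelve hours comparably to complete medium, without serum's cost or undefined components. Plain saline is excluded because mouse cilia stop in it within six hours when warm.

The mouse evidence is preliminary and does not cover rats. We will therefore first divide several tracheas between the candidate and L-15 with 10% fetal bovine serum. At the start and at eight hours, we will measure frequency, the regional difference, beating cell counts and flow. Flow will be assessed by tracking 1 µm beads for ten seconds at 30 frames per second, since scattered surviving cells can beat normally while moving no fluid. This check can reveal a large shortfall but cannot identify its cause.

The main analysis will use paired regional means recorded at matching times, as mouse frequencies drift upward over hours. We will adopt the simple bath if both halves remain healthy and agree, and use complete medium if it performs consistently worse.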